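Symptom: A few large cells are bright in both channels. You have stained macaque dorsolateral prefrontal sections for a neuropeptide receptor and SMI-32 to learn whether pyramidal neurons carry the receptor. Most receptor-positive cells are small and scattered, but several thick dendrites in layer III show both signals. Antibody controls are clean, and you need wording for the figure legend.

Likely cause: SMI-32 also labels some large multipolar neurons, probably interneurons. Although uncommon, they could supply all your overlap, and controls will pass because the staining is real.

Remedy: Trace each shared dendrite through confocal stacks, looking for a pyramidal soma with one dominant dendrite aimed at the pia. Then stain the same area for the receptor and neurogranin, keeping receptor conditions unchanged. Claim pyramidal expression only if shape and neurogranin both support it. Meanwhile, write "large SMI-32-positive neurons of undetermined type," and avoid even "putatively pyramidal."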